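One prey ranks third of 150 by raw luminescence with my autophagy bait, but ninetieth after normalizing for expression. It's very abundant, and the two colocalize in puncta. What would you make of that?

I wouldn't trust either rank yet. Raw signal favours abundant preys, but dividing by expression can bury them, because background may rise less than proportionally with expression. Also, once the bait is saturated, extra prey raises the denominator without adding signal. Colocalization adds only a little, because autophagy puncta collect overexpressed proteins as cargo.

To see whether division overcorrects in your assay, fit log raw signal against log expression for a few dozen presumed non-binders from the same run, including some equally abundant. If the slope is well below one, rerank by height above that line. A prey well above it is a good candidate.

Three bench checks should then settle it, with the first telling you most.

1. Hold the bait low and constant, and titrate prey DNA down over a 30- to 100-fold range, topping up with empty vector. Plot signal against measured expression beside a known partner and an unrelated protein from the same compartment. A real binder should beat the unrelated protein at matched expression and tend to plateau, though background can curve too.

2. Test the prey against a few unrelated baits, or look in your existing screens. High raw signal everywhere points to abundance or stickiness.

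3. Mutate the likely interface. If your bait is an LC3 or GABARAP protein, try the prey's candidate LIR motif or the bait's docking site. Losing signal with unchanged expression is good evidence of specificity.

If it passes, confirm by co-immunoprecipitation near endogenous levels, or with purified proteins if you need to show direct binding. If it tracks the unrelated control and the puncta disappear at low expression, I'd move on.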